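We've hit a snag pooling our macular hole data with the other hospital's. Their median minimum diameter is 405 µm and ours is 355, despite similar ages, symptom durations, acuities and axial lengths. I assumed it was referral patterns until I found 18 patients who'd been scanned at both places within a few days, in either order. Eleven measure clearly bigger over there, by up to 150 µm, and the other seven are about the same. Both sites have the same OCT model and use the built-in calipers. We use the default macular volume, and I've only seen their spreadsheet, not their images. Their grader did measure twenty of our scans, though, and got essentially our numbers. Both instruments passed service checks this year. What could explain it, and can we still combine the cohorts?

My best bet is that they use radial scans and your horizontal volume undersizes holes. Minimum diameter is the narrowest gap in the hole's widest meridian, and holes are often oval, so horizontal lines can miss the long axis as well as the center. The seven that agree are probably round or widest horizontally. Their grader's agreement argues against caliper technique.

Ask for their protocol and those 18 scans. If they're radial, compare the horizontal and widest sections, or scan your next few patients both ways. If orientation isn't responsible, check line spacing by thinning their volumes to yours, and compare lateral scaling settings.

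You can still combine the cohorts, ideally by regrading theirs horizontally, at your spacing where possible, accepting that both then underestimate. Don't add a flat 50 µm to individual readings, because the error varies by eye. Keep raw values and scan mode, flagging your holes within about 40 µm below a cutoff as probably in the next group. Without regrading, analyze size within each site and combine the estimates, avoiding shared size cutoffs. Count shared patients once.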